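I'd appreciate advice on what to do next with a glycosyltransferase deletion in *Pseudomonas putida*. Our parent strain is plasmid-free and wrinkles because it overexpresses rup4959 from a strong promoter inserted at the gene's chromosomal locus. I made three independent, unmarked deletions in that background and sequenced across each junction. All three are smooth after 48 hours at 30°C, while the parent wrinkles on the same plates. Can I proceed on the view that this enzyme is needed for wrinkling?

Yes, that is the right working interpretation, and the next step is routine complementation.

Smooth colonies deserve extra suspicion when rup4959 has been electroporated into cells on a pBBR1 plasmid. One laboratory reported rearrangements under those conditions, which could disable the cyclase and imitate a mutant phenotype. That situation calls for delivery by mating, followed by checking, curing, and reintroducing the plasmid. Your cyclase is on the chromosome and was inherited from a parent that wrinkles, so there is no cyclase plasmid to damage or replace.

1. Return the intact glycosyltransferase gene, with a suitable promoter, to a neutral chromosomal site in each deletion strain. Mini-Tn7 is convenient, and your usual electroporation protocol is fine.
2. Make matching controls with the empty insertion.
3. Grow these beside the parent and the deletions for 48 hours at 30°C, then compare them under a stereomicroscope.

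If the gene restores wrinkling and the empty insertion does not, report that it is required under these conditions. If rescue fails, check its expression and whether the deletion affects downstream genes.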